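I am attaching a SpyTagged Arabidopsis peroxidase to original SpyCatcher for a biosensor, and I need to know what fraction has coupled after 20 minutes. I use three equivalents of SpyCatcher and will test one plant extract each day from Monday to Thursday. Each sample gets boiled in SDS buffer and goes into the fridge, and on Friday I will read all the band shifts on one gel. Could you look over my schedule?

Run a gel each day, immediately after boiling, with the same unreacted reference. Boiling may not permanently stop coupling, possibly because some SpyCatcher refolds, so Monday's extract could look best simply because it waited longest. Reboiling cannot break the extra bonds.

The evidence is limited, so if you need Friday's gel, test storage first. Split an incomplete reaction, run one aliquot immediately, and run another after four days in the fridge. Store samples only if these agree within replicate variation and partners boiled separately, then mixed and stored, give negligible conjugate.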